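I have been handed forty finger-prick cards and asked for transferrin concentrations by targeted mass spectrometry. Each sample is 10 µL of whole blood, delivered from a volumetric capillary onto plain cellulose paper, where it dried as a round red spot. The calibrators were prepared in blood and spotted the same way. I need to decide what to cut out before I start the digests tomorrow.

Spots like these form when blood soaks into paper and dries with its cells and plasma together. I would worry about cutting distances on glass-fiber strips that separate blood laterally, because the first 5 mm past the red cells can yield nearly double the protein per area. There I would take the 5 to 20 mm piece and correct strip-wide offsets using total protein. My cellulose cards have no separated plasma zone, so those distances do not apply. I will extract each entire spot and read its whole-blood concentration against the calibrators as usual.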